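# Inducing Tet-off lentiviral producers without a wash

When making lentivirus from adherent Tet-off producer cells, people usually rinse at induction, expecting leftover doxycycline to delay production and lower yield. In cell stacks, however, medium changes alone induce production, and rinsing makes the cumulative infectious yield lower and more variable.

This holds in one- and ten-layer stacks for a pool of 293T-derived GPRTG cells making a WAS vector, grown with serum and 1 ng/mL doxycycline. The advantage isn't established for other lines, clones, transgenes, higher doxycycline levels or serum-free medium.

## In cell stacks

Skip the rinse.

1. Seed 2 × 10⁴ cells/cm² and grow them for 96 hours in 1 ng/mL doxycycline.
2. Drain and refill with doxycycline-free medium.
3. Replace the medium daily, discarding the 24-hour collection and harvesting from 48 hours onward.

## In fixed-bed bioreactors

Do not carry drain-and-refill over to long fixed-bed runs, because exchanging the vessel volume is itself a wash. Induce by perfusing doxycycline-free medium at about 0.16 mL/cm² per day, so that the drug dilutes gradually. In an iCELLis Nano, this can give roughly a quarter more virus over seven daily harvests and sustain output for longer.

The exchange still suits short runs, because skipping it can cost about a third of the yield over the first three harvests. Both estimates rest on limited run-to-run comparisons. Exchanged runs can also reproduce well, unlike rinsed stacks.

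## Why washing might cost yield

One guess is that washing disturbs and detaches cells. Yet a washed fixed bed can peak at the second or third harvest and then decline steeply while shedding few cells, though this rests mainly on a single case in which faster perfusion could have contributed. A rival explanation is that abrupt doxycycline removal triggers an early burst that exhausts the producers. Gentler rinsing would not help in that case. Neither cause is established, but omitting the wash works under either explanation.

## Choosing your induction

In a fixed bed, exchange the volume if you will stop at about three harvests, and use perfusion alone for a week of harvests. In stacks that match the conditions above, drain and refill without rinsing. For other cells or media, induce three rinsed and three unrinsed cultures in the vessel type you plan to use, and measure titer and detached cells daily over your intended harvest window. Keep the rinse if the rinsed cultures lead in cumulative yield at your last harvest, and otherwise drop it.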